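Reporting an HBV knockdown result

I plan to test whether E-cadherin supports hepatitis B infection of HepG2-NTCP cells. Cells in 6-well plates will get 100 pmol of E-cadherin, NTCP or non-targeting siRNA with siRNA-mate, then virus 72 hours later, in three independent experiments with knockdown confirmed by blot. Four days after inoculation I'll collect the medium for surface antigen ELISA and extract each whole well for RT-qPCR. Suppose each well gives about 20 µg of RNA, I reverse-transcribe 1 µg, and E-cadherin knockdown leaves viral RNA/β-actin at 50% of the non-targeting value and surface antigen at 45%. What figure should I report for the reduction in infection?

If my figure proved wrong despite good blots and a working NTCP control, what would I have missed? My first thought is cell loss, since E-cadherin depletion could weaken attachment or slow growth over seven days, and an equally loaded blot would hide that. But to explain surface antigen at 45%, I would need to lose about half the cells. Each whole well gives about 20 µg of RNA, so cell mass is similar. Viral RNA also halves relative to β-actin, which simply having fewer cells would not cause.

Could leftover inoculum be distorting the ELISA? It could add background at day four and make the reduction look smaller, but a large background would show as stubbornly high antigen in the NTCP knockdown wells. The close agreement with intracellular RNA also argues against it.

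What these controls cannot see is an off-target effect of the siRNA. Nothing here points to one, and it would change the attribution rather than the number. A second sequence or a rescue would secure that attribution.

I would report an approximately 50% reduction in infection relative to non-targeting siRNA, measured as viral RNA/β-actin at day four, supported by a 55% reduction in secreted surface antigen with comparable RNA yields per well.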